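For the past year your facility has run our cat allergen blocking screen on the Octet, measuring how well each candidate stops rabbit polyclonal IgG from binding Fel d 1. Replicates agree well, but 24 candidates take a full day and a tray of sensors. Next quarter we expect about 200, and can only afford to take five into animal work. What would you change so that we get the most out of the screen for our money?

I'd move the primary screen to a plate assay and replace the rabbit IgG with IgE from cat-allergic people. Our replicates show that the Octet assay is precise, but immunized rabbits can favor different epitopes from patients, so scaling it up could select the wrong five. Serum IgE is too scarce to read well on the Octet, while an ELISA handles 200 candidates in duplicate on about six plates.

Capture IgE from a pool of about ten donors on anti-IgE plates, wash, and add biotinylated Fel d 1 preincubated with each candidate. This format removes the donors' own blocking IgG. Use an allergen concentration giving 50 to 80% of maximum signal, start candidates at about 100 nM, and include an isotype, nonallergic serum and excess unlabeled allergen as controls. Buy enough plasma for the whole campaign at once.

Before next quarter, run 24 previous candidates this way, including some poor blockers. If the rankings agree, rabbit IgG in an ELISA is a reasonable cheap first pass when plasma is limited. If they differ, use human IgE throughout and revisit earlier rejects.

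We would then use the Octet only for off-rates and epitope binning on the best 20 or so, regenerating sensors where binding holds up. Keep partial blockers from different bins and test them in pairs, because one antibody often cannot cover a polyclonal response. Regeneron took a pair of noncompeting Fel d 1 antibodies into the clinic.

Spend the savings on basophil activation tests for the best ten antibodies or pairs, using six to eight individual donors and measuring the shift in the allergen dose response. Include cat dander extract, and watch for enhanced activation. If fresh blood is hard to get, use serum-sensitized RBL cells expressing human FcεRI. Choose the five on breadth across donors, then potency, and check aggregation and endotoxin before they go into animals.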